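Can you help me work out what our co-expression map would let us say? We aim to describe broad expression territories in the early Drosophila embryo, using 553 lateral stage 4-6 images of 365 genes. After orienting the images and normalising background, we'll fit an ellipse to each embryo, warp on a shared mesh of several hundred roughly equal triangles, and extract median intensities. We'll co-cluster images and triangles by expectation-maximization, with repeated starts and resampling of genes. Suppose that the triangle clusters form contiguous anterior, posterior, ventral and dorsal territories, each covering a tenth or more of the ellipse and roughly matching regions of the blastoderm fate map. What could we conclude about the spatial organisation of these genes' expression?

Warping each embryo onto a shared mesh makes a given triangle represent about the same anatomical position in every image. Co-clustering then groups triangles that have similar intensity profiles across images, and groups images that stain similar sets of triangles. Provided the model has no term favouring neighbours, it is not told to produce contiguous patches, so their emergence reflects spatial structure in the staining.

The number of triangles is arbitrary, so could the mesh be dictating the layout? That would require territories comparable in size to a triangle. With several hundred triangles, a territory covering a tenth of the ellipse contains dozens. A different mesh of similar or finer resolution might move a border by roughly a triangle's width and resolve narrow stripes differently, but it would not create or rearrange regions this large.

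You could therefore conclude that expression of these 365 genes at stages 4–6 is organised into broad, spatially coherent territories along both the anterior-posterior and dorsal-ventral axes. Positions within a territory share a characteristic combination of expressed genes, and the image clusters show which genes define each one. The rough match to the fate map indicates that regions with different future fates are already transcriptionally distinct around the blastoderm stage, as expected from early axial patterning. Present the four territories with their characteristic genes, and use your repeated starts and gene resampling to report how consistently each is recovered.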